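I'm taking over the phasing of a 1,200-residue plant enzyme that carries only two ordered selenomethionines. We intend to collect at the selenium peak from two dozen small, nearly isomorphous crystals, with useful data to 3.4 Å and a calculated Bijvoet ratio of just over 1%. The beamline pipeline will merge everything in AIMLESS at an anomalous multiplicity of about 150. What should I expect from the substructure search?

Selenium sounds reassuring, but I should attend to the size of the signal. This plan looks for a change of one part in a hundred among measurements that need much bigger corrections. In that position, the accuracy of the corrections can set a floor on what is detectable, and piling up observations won't necessarily lower it.

Two seleniums in so large a protein put me in the same range as native sulfur SAD. There, conventional merging can leave almost no detectable signal, probably through residual scaling error, in data that are solvable when merged differently. I therefore suspect that the pipeline may report a poor anomalous correlation and no convincing sites. I can't predict that for certain, but such a report would tempt us to order another labelled preparation needlessly.

I'll treat the pipeline's verdict as provisional, since the merging program may decide it. Before rejecting or growing any crystals, I'll put all the unmerged, consistently indexed data through phenix.scale_and_merge, with Friedel mates separate, for its local scaling and anomalous weighting. I'll run up to 10,000 SHELXD trials on each merge. If my suspicion is right, the Phenix version should show a higher half-set anomalous correlation and a separate cluster of high-scoring trials.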